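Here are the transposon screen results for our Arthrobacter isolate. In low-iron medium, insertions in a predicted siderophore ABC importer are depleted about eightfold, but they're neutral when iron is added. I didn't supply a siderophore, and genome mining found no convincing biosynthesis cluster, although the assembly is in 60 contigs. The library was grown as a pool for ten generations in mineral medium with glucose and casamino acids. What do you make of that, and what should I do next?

My best bet is that your isolate makes a siderophore that the mining missed. In a pool, biosynthesis mutants are fed by their neighbours and look neutral, while importer mutants lose out, which fits your result. A cluster could be split across contigs or be of the easily overlooked NRPS-independent type. Alternatively, the importer uses an iron complex from the medium, most likely from the casamino acids, or citrate if your recipe includes it. Casamino acids can contain catechol-like iron carriers that staphylococci import, though your importer may not recognise them.

First check that several independent insertions agree. Then grow wild type and an importer mutant separately in low-iron medium, with casamino acids or defined amino acids, using added iron as the control. Chelexing is no substitute for this swap, as it can leave ligands behind. Run CAS assays on stationary-phase supernatants against uninoculated medium. Activity that appears with growth and is repressed by iron points to a siderophore. A mutant defect that occurs only with casamino acids, and that iron removes, points to a supplied ligand. Confirm by complementing the importer.

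CAS can miss weak chelators, so also test whether filtered spent medium stimulates dilute, iron-starved wild type but not the mutant, again against uninoculated medium. If you have no isolated mutant yet, start with CAS on the wild type.

Meanwhile, search for IucA/IucC-family and desferrioxamine synthesis genes, especially at contig ends. If the supernatant is active, get long reads and compare low- and high-iron supernatants by LC-MS. If not, try desferrioxamine B, ferrichrome and a catechol such as DHBA on discs to see what the importer accepts.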